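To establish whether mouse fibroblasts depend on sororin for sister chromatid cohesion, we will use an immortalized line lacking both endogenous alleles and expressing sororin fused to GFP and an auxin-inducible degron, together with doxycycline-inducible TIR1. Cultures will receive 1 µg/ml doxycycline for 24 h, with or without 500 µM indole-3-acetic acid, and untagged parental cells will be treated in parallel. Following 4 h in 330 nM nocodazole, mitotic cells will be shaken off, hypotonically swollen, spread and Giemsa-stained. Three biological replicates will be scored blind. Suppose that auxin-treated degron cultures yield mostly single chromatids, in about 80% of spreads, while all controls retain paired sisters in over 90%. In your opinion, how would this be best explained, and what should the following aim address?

The controls support a specific effect of sororin depletion. Degron cells without auxin retain paired sisters, so the tagged protein is functional and TIR1 induction is tolerated. Auxin-treated parental cells also retain them, which argues against an effect of the compounds themselves. All cultures share the nocodazole and spreading steps, and blind scoring in three replicates makes a difference of about 80% versus under 10% convincing.

Degrons can leave some protein behind, but residual sororin would preserve cohesion and shrink the effect. That would matter if the result were negative. Here, depletion is evidently sufficient to separate sisters in most cells, so any remainder could only mean that the requirement is underestimated.

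The best explanation is that these fibroblasts need sororin for sister chromatid cohesion. This fits its established role of protecting cohesive cohesin from release by WAPL. Because a 24 h treatment spans roughly a whole cell cycle, the experiment leaves open when that protection is needed.

The following aim should therefore ask whether sororin is required only as cohesion is established in S phase, or also to maintain it afterwards. Synchronize the cells with TIR1 already induced, add auxin either before replication or in G2, and compare spreads with those from cultures given no auxin. Loss of cohesion after depletion in G2 would demonstrate a continuing role in maintenance.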